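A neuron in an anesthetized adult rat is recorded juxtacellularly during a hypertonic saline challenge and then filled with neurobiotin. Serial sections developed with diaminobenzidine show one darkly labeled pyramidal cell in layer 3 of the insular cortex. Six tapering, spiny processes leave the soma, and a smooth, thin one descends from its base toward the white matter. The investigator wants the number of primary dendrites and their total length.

The usual procedure serves here. Identify the descending process as the axon, trace the six spiny trees as dendrites, and sum their lengths. Stopping at one axon is risky in vasopressin magnocellular neurons, whose somata and proximal dendrites can give off several axon-like processes that would then be counted as dendrites. This, however, is a cortical pyramidal cell, a type that normally has a single axon, and the taper and spines of its other processes fit that pattern. Report six primary dendrites, noting any branches that are cut or incompletely filled.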